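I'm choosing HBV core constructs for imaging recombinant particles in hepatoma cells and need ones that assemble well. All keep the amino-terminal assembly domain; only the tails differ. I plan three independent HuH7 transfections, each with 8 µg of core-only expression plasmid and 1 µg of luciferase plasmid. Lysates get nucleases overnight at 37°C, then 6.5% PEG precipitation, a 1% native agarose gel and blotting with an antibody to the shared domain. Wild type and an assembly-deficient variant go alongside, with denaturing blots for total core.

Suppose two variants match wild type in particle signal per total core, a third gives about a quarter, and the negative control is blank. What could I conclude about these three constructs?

Particle signal is normalised to total core and detected through the shared domain, so differences in expression or epitope should not explain the ranking. The blank negative control indicates that unassembled core is not being counted.

Could the absence of pregenomic RNA and polymerase distort the comparison? HBV core assembles readily without either, forming empty capsids or enclosing cellular RNA. Their absence would matter for claims about genome packaging or replication, but the aim here is recombinant particles, and every construct, including wild type, is tested under that same relevant condition.

Provided the pattern holds across the three transfections, the first two variants form particles about as efficiently as wild type in HuH7 cells. The third forms particles but yields roughly fourfold fewer per unit of core, through poorer assembly or lower stability during preparation. Either makes it the weaker choice, so take the two variants that match wild type forward for imaging.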